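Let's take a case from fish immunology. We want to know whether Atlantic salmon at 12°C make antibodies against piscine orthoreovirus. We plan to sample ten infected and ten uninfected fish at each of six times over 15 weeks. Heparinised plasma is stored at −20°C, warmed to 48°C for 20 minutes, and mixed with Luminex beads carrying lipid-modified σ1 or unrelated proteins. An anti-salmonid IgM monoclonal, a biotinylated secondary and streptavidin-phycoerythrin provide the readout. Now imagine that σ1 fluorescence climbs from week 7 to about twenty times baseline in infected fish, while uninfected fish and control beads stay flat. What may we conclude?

If this experiment misled you despite clean controls, the heating step would be a natural suspect. Salmon IgM is less heat tolerant than mammalian IgG, and flat negative controls cannot reveal the loss of real antibody. But denaturation would lower the signal, and enough activity has evidently survived to give a twentyfold rise. Partial loss could hide a weak early response or understate its size. To create your result, heating would have to generate binding only in infected fish, only after several weeks, and only to σ1. Sticky aggregates should also bind the control beads, so this is very unlikely.

The other route to a wrong answer is that infection induces polyreactive IgM, or antibodies recognising the lipid modification or a contaminant in the antigen preparation. Uninfected fish would not expose that, because they lack the stimulus. The unrelated proteins tested with infected plasma are the relevant control, and their flat signal argues strongly against general polyreactivity. If they share σ1's lipid modification and expression system, they cover the rest too. If they do not, a matched bead would close that small gap, but a large, delayed response directed solely at the lipid is much less plausible than one against a viral surface protein. An onset around week 7 also fits the slow adaptive response of salmon at 12°C.

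You may conclude that the infected salmon made IgM that binds piscine orthoreovirus σ1, detectable from about week 7 under these conditions. The twentyfold figure describes fluorescence and should not be reported as a twentyfold increase in antibody concentration, which would need a dilution series. The true onset may be somewhat earlier, given the sampling intervals and assay sensitivity. Whether these antibodies neutralise the virus or protect the fish remains a separate question.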